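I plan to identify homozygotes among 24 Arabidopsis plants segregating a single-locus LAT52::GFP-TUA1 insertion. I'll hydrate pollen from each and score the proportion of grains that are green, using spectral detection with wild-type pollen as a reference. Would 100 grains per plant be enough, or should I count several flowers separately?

Autofluorescence would be most people's worry, but your spectral detection and wild-type reference deal with that. What catches my eye is a tagged polymer subunit in a cell where it may glow without outlining any polymer, making intact filaments seem absent. Tubulin fusions can do this in Arabidopsis grains, possibly through poor incorporation. Findings are mixed, so people studying arrays should check against immunostaining and consider a LAT52-driven MAP4 microtubule-binding domain.

You, though, are asking only whether each grain carries the transgene. Diffuse GFP answers that as well as filamentous GFP would. Hemizygotes should give about half green grains and homozygotes nearly all, which 100 grains will easily distinguish. Keep your line, and count one freshly opened flower per plant.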